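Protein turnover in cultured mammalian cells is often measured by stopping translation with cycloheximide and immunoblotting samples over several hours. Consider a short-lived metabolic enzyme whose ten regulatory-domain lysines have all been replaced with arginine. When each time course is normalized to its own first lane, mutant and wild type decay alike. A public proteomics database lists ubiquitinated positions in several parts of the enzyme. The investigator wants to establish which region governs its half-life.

Matching decay curves do not eliminate the regulatory domain. Arginine preserves charge, but ten replacements in a fold need not be harmless. One may obstruct normal degradation while the others make the enzyme disposable in some other way. The blot reports only the net loss.

First, compare the time-zero bands on the same membrane, within the linear range and corrected for loading. Setting each to 100% hides differences in starting abundance. A weak mutant band makes the negative especially doubtful, although a normal band cannot validate it.

The decisive step is to reduce the number of substitutions. Select the best-supported database sites, inside and outside the domain, and repeat the chase with single mutants and one small combined set. If the set is stable, compare its suspected site alone with its remaining sites. If all singles decay normally, try small combinations for redundancy.

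Evidence for this masking comes from limited imaging work, and neither its cause nor its frequency is established. A stable single mutant from within the unstable block would demonstrate it for this enzyme.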